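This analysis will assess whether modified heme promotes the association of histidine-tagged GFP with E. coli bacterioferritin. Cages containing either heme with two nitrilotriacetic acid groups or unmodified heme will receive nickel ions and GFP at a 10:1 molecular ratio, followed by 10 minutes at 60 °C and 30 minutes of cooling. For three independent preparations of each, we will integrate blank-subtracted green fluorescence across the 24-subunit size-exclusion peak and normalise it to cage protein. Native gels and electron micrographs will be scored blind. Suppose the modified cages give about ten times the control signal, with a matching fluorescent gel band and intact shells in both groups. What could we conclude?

I first want to know what differs between the groups besides the nitrilotriacetic acid groups. Both get nickel, tagged GFP and the same heating, so nonspecific sticking, passive trapping and nickel-induced GFP clustering should also appear in the control. Free GFP is far smaller than the cage, and a matching native gel band makes a coincidentally eluting aggregate unlikely.

I'm less sure that fluorescence per bound GFP cancels. Heme can quench nearby GFP, and the bulkier heme might load less completely, leaving those cages less quenching. The gel would share that bias. But to explain the whole result, the controls would have to hold just as much GFP, without any designed binding site, and make it ten times dimmer. That would probably require the modified cages to be nearly heme-free, which their Soret absorbance would readily show. Tethering GFP beside heme and nickel is more likely to dim it in the modified cages, understating the difference.

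Then I wonder about the denominator. If cage protein is measured at 280 nm, heme and bound GFP contribute, and unequally between groups. I'd roughly expect an error of tens of percent, nowhere near tenfold. Intact shells in both groups and normalisation within the 24-subunit peak also argue against unequal cage recovery as the explanation.

I would conclude that, with nickel and this heat treatment, the modified heme promotes association of histidine-tagged GFP with assembled bacterioferritin, stably enough to survive chromatography and electrophoresis. Binding of the tag to nickel-loaded nitrilotriacetic acid is the likeliest mechanism. I'd report about tenfold more cage-associated fluorescence, without converting that into an exact number of GFP molecules per cage. Whether the GFP sits inside the shell is a separate question, which the association claim doesn't depend on.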